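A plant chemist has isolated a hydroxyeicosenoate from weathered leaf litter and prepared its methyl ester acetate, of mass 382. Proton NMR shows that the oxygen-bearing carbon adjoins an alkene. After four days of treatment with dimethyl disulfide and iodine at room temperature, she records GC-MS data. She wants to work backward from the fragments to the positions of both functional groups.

Ordinary addition predicts 382 + 94 = 476, but assumes that acetate stays attached. Beside an alkene it leaves, probably forming an allylic cation that accepts methylthio at either end. Losing 59 and gaining 47 yields two alkenes of mass 370. Only a minority of the material reaches the tris(methylthio) stage at 464, so the pair dominates.

Let R and R′ be the masses flanking the allylic unit. Its three CH groups and methylthio weigh 39 + 47 = 86. Cleavage beside the sulfur-bearing carbon removes one flank, leaving 86 + R or 86 + R′. She should therefore subtract 86 from each diagnostic ion and check that the remainders total 284.

Because sulfur reaches both ends, the unit's orientation is lost. She recovers it by hydrogenating unhydrolyzed starting material over Adams' catalyst and locating the acetoxy carbon by alpha cleavage. The remaining two carbons formed the alkene.

The free alcohol would chiefly undergo normal bis(methylthio) addition, although acid hydrolysis would then leave mostly the same thioethers. Evidence for the proportions is limited, so she should check them with a known allylic acetate.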